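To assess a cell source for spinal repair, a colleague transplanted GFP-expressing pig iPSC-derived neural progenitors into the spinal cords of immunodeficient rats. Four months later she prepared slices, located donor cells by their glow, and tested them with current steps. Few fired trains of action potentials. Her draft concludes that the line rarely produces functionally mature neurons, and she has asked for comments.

GFP was the only means of recognizing a pig cell, so any donor neuron that stopped expressing it was treated as rat. Reporters can be silenced during neuronal differentiation, even at safe harbor sites. Should that happen mainly in mature cells, her recordings would undersell the line. The evidence for such a bias is limited, and it needs checking in these grafts.

She should identify donor cells with a pig-specific antibody or genomic probe, validated on ungrafted rat cord, and co-stain for NeuN and DCX. After picking donor neurons without viewing GFP, she should determine for each rat what fraction is natively bright enough to patch, and whether mature cells are fainter.

Call that fraction f, and call the proportion of green neurons firing trains v. The proportion for all donor neurons lies between f × v and f × v + 1 − f, ignoring sampling error. If half were invisible, that range would span fifty percentage points. Recording dark cells, then verifying their origin, would narrow it. Meanwhile, the draft should speak only of GFP-positive neurons.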